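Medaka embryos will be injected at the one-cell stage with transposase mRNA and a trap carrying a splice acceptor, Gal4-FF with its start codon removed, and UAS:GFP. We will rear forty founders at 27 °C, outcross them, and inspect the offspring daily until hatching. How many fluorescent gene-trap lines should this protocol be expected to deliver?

Comments. The design combines a low-potency activator with a supply borrowed from whichever gene it interrupts. Handicaps that are tolerable separately can together put a signal under the visible limit, particularly if a fusion partner also gets in the way.

That probably explains why Gal4-FF traps of this kind can fail outright in zebrafish. The evidence is limited to one backbone, so for medaka it is a suspicion, but your forty founders could yield nothing despite carrying useful insertions. Even the zebrafish Gal4-VP16 rate, about one line per seven selected founders, may not transfer.

Settle the choice before rearing anything.

1. Make Gal4-VP16 the default. Zebrafish fusion lines show no overt toxicity, though you should watch for it in medaka.
2. Inject both versions, starting from 25 pg of plasmid with and without 25 pg of transposase mRNA.
3. Image matched stages at identical settings. A usable vector should be dark without transposase and give fluorescent cells in most embryos with it.
4. Drop Gal4-FF if it is dimmer, raise the brightest 20–30% from the better vector, and estimate yield from the first crosses.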